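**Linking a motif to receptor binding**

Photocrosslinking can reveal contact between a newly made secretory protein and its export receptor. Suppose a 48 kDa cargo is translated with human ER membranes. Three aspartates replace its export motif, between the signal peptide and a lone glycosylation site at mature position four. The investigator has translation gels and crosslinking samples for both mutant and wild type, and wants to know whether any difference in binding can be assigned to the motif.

That inference requires the proteins to differ in only one respect, which their sequences cannot guarantee. An acidic stretch here can suppress glycosylation of an intact sequon although the signal peptide is removed normally. The mutant then migrates one glycan, typically 2–3 kDa, ahead of wild type, whose own glycosylation is compatible with co-translational receptor binding nearby.

Establish processing first. Substitute glutamine for the acceptor in both proteins and in an uncleavable derivative. Separate all constructs on a long gel and read the proteinase K-resistant products. A mutant aligned with both cleavable standards, and unmoved by Endo H while wild type drops, is cleaved but has no glycan. A downward shift shows that it has one. Either result is possible, since acidic mutants differ, reports from other laboratories conflict, and the supporting evidence is limited to in vitro comigration.

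Where the glycan is missing, show that the cargo with only the glutamine change still binds and is secreted. Then compare it with the double mutant, because removing a neighboring glycosylation site can itself increase crosslinking.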